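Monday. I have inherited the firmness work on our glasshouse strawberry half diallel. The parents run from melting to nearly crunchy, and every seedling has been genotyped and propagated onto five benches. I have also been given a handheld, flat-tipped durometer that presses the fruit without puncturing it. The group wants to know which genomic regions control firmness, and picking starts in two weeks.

What would a durometer number represent? It might combine skin, flesh, berry size and water status. A locus can strengthen skin while softening flesh, and one reading could hide that. Trained fingers judging each tissue separately can reveal considerably more genetics, so I will make those judgments my primary traits.

Next week we will practice together, rubbing skin with a thumb (1 is very fragile, 9 very strong) and squeezing flesh (1 is very soft, 9 very firm). I need three ripe primary or secondary berries per plot, assessed the day they are picked. The durometer goes first, before we soften anything.

People and harvest days differ, so I will record both and fit them as random effects, with genotype fixed, one trait at a time. Replication-weighted adjusted means go into the mapping.

Could we eventually skip the scoring? Its advantage is not widely tested, so perhaps. The durometer would have to equal it in heritability (genotypic variance divided by itself plus residual variance over replicates) and in predicting withheld genotypes across roughly 100 random 80:20 splits.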